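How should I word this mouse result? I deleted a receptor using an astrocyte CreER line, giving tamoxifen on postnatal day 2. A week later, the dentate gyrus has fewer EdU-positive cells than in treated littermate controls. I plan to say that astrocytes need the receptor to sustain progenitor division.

First count which cells recombine under your conditions. Many "astrocyte" lines also target neural progenitors in newborns, so the defect could originate in either population or both. Littermate controls cannot distinguish these possibilities. Cross in a nuclear Cre reporter, repeat your tamoxifen schedule, and identify dentate cells independently using markers and morphology. Calculate the labeled fraction of each cell type and the fraction of labeled cells that are astrocytes. Name every substantially labeled population in your conclusion. Single out astrocytes only if the defect persists with a verified driver that spares the others.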